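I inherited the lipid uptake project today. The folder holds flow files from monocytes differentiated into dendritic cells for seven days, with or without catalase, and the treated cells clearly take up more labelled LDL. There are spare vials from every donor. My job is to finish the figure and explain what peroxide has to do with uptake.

I cannot assume these cells contain less oxidant. A week of scavenging can raise their internal signal, perhaps through increased production. That is sparsely documented, so I'll check both compartments in fresh cultures: Amplex UltraRed with peroxidase for medium, and CellROX for cells, taking each donor's treated/untreated ratio of background-subtracted medians.

Then I need MitoQ versus vehicle in both arms, starting around 20 nM and confirming dimmer, viable cells. If the extra uptake disappears, I'll favour increased intracellular oxidants. If MitoQ imitates or strengthens catalase's effect, I'll favour depletion.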